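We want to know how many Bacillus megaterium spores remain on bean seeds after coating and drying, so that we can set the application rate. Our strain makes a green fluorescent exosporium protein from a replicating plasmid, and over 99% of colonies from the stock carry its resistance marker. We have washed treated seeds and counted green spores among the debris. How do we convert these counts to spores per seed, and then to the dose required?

Start with how a spore enters the count. If a seed carries N spores, washing recovers a fraction e, and a fraction p fluoresces detectably, the expected count for the whole wash is C = Nep. Thus N = C/(ep).

It is tempting to substitute marker retention for p. However, a green spore needs a mother cell that expressed the fusion, followed by maturation, assembly and continued attachment. A resistant colony tests none of these. Plasmid strains can yield many dark spores despite almost complete retention. Setting p to one then undercounts the spores and leads you to apply too many.

1. Measure p in the stock already used. Pick a few hundred spores in brightfield and score them against an untagged control. With n scored, p = fluorescent spores / n, and its standard error is sqrt(p(1 − p)/n).
2. Plate the same batch for retention. Any darkness beyond the drug-sensitive fraction needs an explanation other than marker loss. The cause is unsettled, so segregation calculations cannot supply p.
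3. For the definitive measurement, integrate one copy of the fusion at a neutral locus, keeping its native promoter and ribosome binding site. Expect weaker signal but labeling above about 90%, which makes the correction small. Score independent preparations.
4. Confirm that these dimmer spores are visible among seed debris and keep their label through drying and washing. If labeling is poor, image sporulating cells to find where it fails.
5. Estimate e by recovering a known number of spores from seeds, allowing for p, and calculate N.
6. If deposition is proportional to dose, the required dose is the present dose × target N / measured N.

Correcting the old counts assumes that dark and green spores stick equally well, so compare them with the integrated strain's results. Evidence on labeling is limited to one species' exosporium proteins, which is why each batch needs its own p.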